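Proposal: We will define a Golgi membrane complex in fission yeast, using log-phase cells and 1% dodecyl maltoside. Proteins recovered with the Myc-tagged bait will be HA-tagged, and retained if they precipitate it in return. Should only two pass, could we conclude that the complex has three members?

Review: One requirement here eliminates candidates before anything else examines them. Such rules lose whichever real cases lack the demanded property. Genome modellers who discard rare contacts between chromosomes as noise, for instance, lose information that positions those chromosomes.

Your rejects could include real subunits that co-precipitate in only one direction, so three may be an undercount. This can happen in trypanosomes, but reports are mixed, and yeast needs checking.

Remove the veto and let co-migration with the bait on native gels lead. Include untagged cells, since anti-HA alone can give a large, complex-like band. Accept reproducible co-migration plus specific precipitation in either direction. If a native band is missing, titrate the detergent down before retagging or excluding that candidate, because detergent can strip one subunit from an otherwise intact complex.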